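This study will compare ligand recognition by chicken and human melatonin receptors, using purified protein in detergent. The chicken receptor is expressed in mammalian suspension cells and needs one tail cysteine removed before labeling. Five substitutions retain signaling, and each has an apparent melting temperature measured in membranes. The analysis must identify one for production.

We will purify all five alongside wild type into the final detergent, matching ligand and cholesteryl hemisuccinate, and rank them by the fraction of background-subtracted activity surviving heating. Membrane values will eliminate nobody's candidate, because palmitate loss may become harmful only after purification, while an apparently unstable mutant may then approach wild type. We will locate the cysteine to preserve by tandem mass spectrometry of unreduced, unalkylated digests, seeking a 238.23 Da addition and treating nondetection as unresolved. Evidence for reversal is narrow, so comparing both rankings will test whether it applies here.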